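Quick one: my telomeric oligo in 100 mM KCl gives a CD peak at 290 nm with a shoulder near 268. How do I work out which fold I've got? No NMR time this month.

You most likely have a hybrid (3+1) fold, the usual result for human telomeric DNA in potassium. CD can't separate hybrid-1 from hybrid-2, and a mixture of parallel and antiparallel folds can look similar, so I'd narrow it down this way:

1. Match your exact sequence, including flanking bases, to published NMR structures. The ends largely decide which hybrid dominates, and the common 22-mer gives a mixture.
2. Anneal about 5 µM oligo at 95 °C for five minutes, cool slowly and rescan from 220 to 320 nm alongside known hybrid-1 and hybrid-2 oligos. A trough near 240 nm supports a hybrid, whereas one near 260 nm suggests antiparallel.
3. Melt and cool at 295 nm in the UV, at about 2 and 20 µM. An unchanged Tm supports an intramolecular fold, while two transitions suggest a mixture or an intermediate.
4. Run a native gel with KCl in both gel and buffer to check for multimers. The two hybrids can share a band.

If the exact hybrid matters, 2-aminopurine substitutions at loop adenines can provide supporting evidence when compared with the reference oligos. For binding studies, it's easier to order a construct with a solved structure. Otherwise, report yours as "predominantly hybrid by CD" until you can get a 1D imino spectrum.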